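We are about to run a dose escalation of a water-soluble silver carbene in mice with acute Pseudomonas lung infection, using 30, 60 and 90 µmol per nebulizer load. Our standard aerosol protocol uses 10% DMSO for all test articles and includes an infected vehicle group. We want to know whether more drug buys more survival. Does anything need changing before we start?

Yes, change the vehicle to sterile water at all three doses. The soluble silver carbenes SCC1 and SCC22 lose survival benefit as dose increases in 10% DMSO in this kind of model, sometimes nearly all of it. In water, their benefit stays level or improves. Your standard protocol could therefore talk you out of a useful dose.

The vehicle group won't protect you. The probable explanation is that DMSO interacts with dose, and animals receiving no drug cannot show that.

Switch your concurrent infected sham to water too. If the drug-free liquid needs tonicity to nebulize, add 1 mM Na2HPO4 and 0.2 mM KH2PO4. For each dose, subtract the percentage of those shams surviving from the percentage of treated mice surviving, and plot that benefit against dose. Don't rank these values against compounds your lab tests in DMSO.

Water isn't proven superior head to head, and either vehicle may lead at a low dose. It is workable, though, and your compound has no need of DMSO, so run the escalation in water.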